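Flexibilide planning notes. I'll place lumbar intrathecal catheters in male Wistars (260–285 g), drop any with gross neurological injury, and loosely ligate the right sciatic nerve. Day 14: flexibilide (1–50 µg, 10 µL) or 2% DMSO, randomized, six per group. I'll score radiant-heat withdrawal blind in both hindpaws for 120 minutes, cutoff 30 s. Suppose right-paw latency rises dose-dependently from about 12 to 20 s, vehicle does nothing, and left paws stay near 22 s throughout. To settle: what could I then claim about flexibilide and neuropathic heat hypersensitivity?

My first question is whether a slower withdrawal has to mean less hypersensitivity. A drug delivered to the lumbar cord could weaken the hindlimbs, and excluding rats injured by the catheter wouldn't protect me from that. But motor impairment would have to add about 8 s on the right while adding nothing on the left. A 10 µL intrathecal dose should reach both sides of the cord, and the left paws, at 22 s, have 8 s of room below the cutoff in which to show slowing. They don't use it. An already injured limb might be somewhat more vulnerable to weakness, but I find it unlikely that this would produce a large, graded, wholly one-sided change that stops just short of normal latency. A brief gait or rotarod check at the top dose would be supporting evidence.

Next I wonder about the solvent, or drift with repeated testing. Assuming every dose is dissolved in the same 2% DMSO, the flat vehicle group covers both, and neither would explain why the response grows with dose. The steady left paws also argue against sedation or a general loss of heat sensation.

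So I would take the result at face value. I could claim that intrathecal flexibilide acutely and dose-dependently reduces established heat hypersensitivity 14 days after sciatic constriction in male Wistar rats, without detectably changing withdrawal in the uninjured paw. Moving from 12 to 20 s against a 22 s reference is roughly 80% reversal, so I would call it antihyperalgesic. The route is consistent with an action on the spinal cord or nearby roots and ganglia, though I would need separate experiments to claim a mechanism, benefit beyond 120 minutes, or relief of mechanical or spontaneous pain.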